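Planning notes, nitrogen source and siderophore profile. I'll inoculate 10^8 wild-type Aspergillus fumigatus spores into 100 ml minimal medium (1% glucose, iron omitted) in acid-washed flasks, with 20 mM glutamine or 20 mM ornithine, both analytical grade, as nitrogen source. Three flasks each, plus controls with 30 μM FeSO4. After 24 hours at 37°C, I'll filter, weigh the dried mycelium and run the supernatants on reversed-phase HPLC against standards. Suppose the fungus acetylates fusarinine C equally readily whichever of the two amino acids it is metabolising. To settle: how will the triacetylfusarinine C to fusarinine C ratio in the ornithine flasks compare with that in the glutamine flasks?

The ratio should be about the same on ornithine as on glutamine, within the scatter of the triplicates.

Triacetylfusarinine C is made by acetylation of fusarinine C, so if that step runs equally readily on both nitrogen sources, a similar fraction will be converted. Ornithine is a precursor of the backbone they share. It may therefore raise total siderophore per gram of dry mycelium, but both peaks would rise together.

Could iron in the ornithine ease starvation enough to shift the ratio? At 20 mM I'm adding roughly 3 g per litre, so a few parts per million of iron in an analytical grade reagent would contribute roughly 0.1–0.3 μM. That is at most about a hundredth of the iron-replete dose, and glutamine will bring a comparable trace. Both sets will remain strongly starved as the mycelium grows.

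I'll calculate molar ratios from the standards and normalise total output to dry weight. The 30 μM FeSO4 controls should contain very little of either siderophore.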